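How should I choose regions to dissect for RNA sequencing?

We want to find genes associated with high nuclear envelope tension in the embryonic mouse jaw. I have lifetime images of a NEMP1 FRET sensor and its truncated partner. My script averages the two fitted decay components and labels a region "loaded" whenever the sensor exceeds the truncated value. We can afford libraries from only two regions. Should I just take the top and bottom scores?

Check those labels before paying for libraries. They assume that the truncated construct has the shorter lifetime. That is usual for tension sensors, but NEMP1 and nesprin-2G can run backwards in mouse embryos, so your script could call loaded tissue unloaded. Evidence for this is limited, and no standard correction exists.

Compare your two constructs' means, confirm that both sit at the envelope, and check that the truncated one stays level across the jaw. Add a donor-only reference, expecting it to read longest. Above all, confirm that Rho-kinase inhibition shortens the sensor's lifetime against vehicle.

Your averaging could also make you sequence the most autofluorescent region as "low tension". Estimate the fast, probably autofluorescent, lifetime from a two-exponential Poisson fit of the entire field, including the instrument response. Lock that lifetime and the response, then fit both amplitudes and the slow lifetime to each envelope's pooled photons, trimming late background by a single automatic rule.

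Now rank regions by the full-length sensor's slow lifetime alone, and dissect a pair whose difference repeats across embryos.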